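Vaginal communities dominated by Enterococcus or Staphylococcus on 16S sequencing often receive low Nugent scores (0–3), the range usually read as Lactobacillus dominance. The scoring rules would suggest an intermediate score, because absent lactobacilli earn four points and Gram-positive cocci earn none. Any analysis that infers smear scores from sequencing, or community composition from smear scores, is at risk. Treating lactobacilli as absent and adding up points overestimates the score of these low-scoring samples, while trusting the smear alone labels them Lactobacillus-dominated, contrary to their profiles. The warning sign is a profile with little Lactobacillus, Gardnerella or BVAB1, known as community state type IV-C. This group gets mixed scores overall, so a low Lactobacillus read fraction does not reliably mean a raised score.

The cause is unknown. One possible explanation is that microscopy counts cells while sequencing measures proportions, so a small share of lactobacilli could still lower the score. Alternatively, sequencing may overstate Enterococcus or Staphylococcus in these samples.

1. Flag IV-C samples before converting between profiles and scores. Outside this group, the usual reading largely holds: Lactobacillus-dominated communities typically score low, and those rich in Gardnerella or BVAB1 score higher.

2. Keep the IV-C subtypes separate. One workable way is to assign samples with the VALENCIA classifier. C0 has no dominant taxon, while C1 is dominated by Streptococcus, C2 by Enterococcus, C3 by Bifidobacterium and C4 by Staphylococcus.

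3. Check samples that have both a profile and a smear. Tabulate Nugent categories for C2 and C4, using one sample per woman and slides scored blind to the sequencing results.

4. If you need to predict scores, first try using each subtype's observed frequencies from your own paired samples, allowing for 0–3 in C2 and C4. Treat these predictions as provisional until you have compared them with fresh, blindly scored slides.

This pattern is known in nonpregnant, reproductive-age US women. With other populations, slide readers or sequencing methods, run the check before relying on either the pattern or the usual reading. Do not treat a score of 0–3 as proof of a Lactobacillus-dominated profile, and do not fill in an intermediate score by rule when Enterococcus or Staphylococcus dominates. If you have too few paired samples to predict a score, read the smear or leave the score unknown.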